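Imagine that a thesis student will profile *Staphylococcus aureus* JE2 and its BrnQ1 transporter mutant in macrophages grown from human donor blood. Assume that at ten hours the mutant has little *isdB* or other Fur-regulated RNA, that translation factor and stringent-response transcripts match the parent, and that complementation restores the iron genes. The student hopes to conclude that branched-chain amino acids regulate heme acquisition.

**1. Why do these observations fall short of that conclusion?**

Short of amino acids in these host cells, this mutant loses its ability to induce genes broadly. Its translation factor and stringent-response transcripts look normal regardless. Complementation also restores growth, so it does not single out an iron pathway.

**2. Which experiment should come next?**

Test an unrelated gene inside the macrophages. Equip both strains with anhydrotetracycline-inducible Cerulean and validate it in broth. At one hour and, in other wells, at ten hours, apply 300 ng/mL inducer or vehicle for two hours. Fix, permeabilize, stain every bacterium and score the Cerulean-positive share across ten or more fields. Roughly 10% is normal for the parent.

**3. How should the outcome shape the thesis?**

A silent parent, or a mutant silent at both times, calls for troubleshooting. A late response in both strains supports studying specific regulation or the local environment. If the mutant alone loses its early response, as expected here, the student should present the low heme acquisition transcripts as part of a general induction defect.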